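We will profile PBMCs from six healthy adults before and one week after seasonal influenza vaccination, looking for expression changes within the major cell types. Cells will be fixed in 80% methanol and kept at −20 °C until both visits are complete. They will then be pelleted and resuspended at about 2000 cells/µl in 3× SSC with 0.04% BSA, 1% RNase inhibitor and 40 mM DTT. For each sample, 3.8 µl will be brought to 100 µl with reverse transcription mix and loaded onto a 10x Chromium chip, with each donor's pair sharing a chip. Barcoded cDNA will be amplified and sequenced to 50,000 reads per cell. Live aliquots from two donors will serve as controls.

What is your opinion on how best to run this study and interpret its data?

If this study misled despite good controls, one suspect would be buffer carryover, since citrate binds the magnesium that reverse transcriptase needs. However, 3.8 µl in 100 µl leaves about 0.11× SSC, or 17 mM sodium chloride and 1.7 mM citrate, before further dilution in the droplets. That salt is minor, and the citrate should leave enough of the usual several millimolar magnesium available. Serious inhibition would probably need a substantially larger carryover. It would also be visible as shorter cDNA or fewer genes than in the live aliquots, and would affect both visits alike.

The controls are less able to see storage time, because baseline cells wait a week longer. Decay could therefore mimic a vaccine response, but an extra week in methanol at −20 °C is unlikely to cause appreciable change.

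The study should work as planned. Keep cells cold, load promptly and hold the input at 3.8 µl, concentrating dilute samples instead of adding more buffer. Expect roughly 4,000 cells per sample. Sum counts by donor and cell type, then compare visits as six pairs, using live aliquots only to assess fixation. Expect modest changes, possibly with more plasmablasts, which should be separated from other B cells. The early interferon response will largely have passed.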